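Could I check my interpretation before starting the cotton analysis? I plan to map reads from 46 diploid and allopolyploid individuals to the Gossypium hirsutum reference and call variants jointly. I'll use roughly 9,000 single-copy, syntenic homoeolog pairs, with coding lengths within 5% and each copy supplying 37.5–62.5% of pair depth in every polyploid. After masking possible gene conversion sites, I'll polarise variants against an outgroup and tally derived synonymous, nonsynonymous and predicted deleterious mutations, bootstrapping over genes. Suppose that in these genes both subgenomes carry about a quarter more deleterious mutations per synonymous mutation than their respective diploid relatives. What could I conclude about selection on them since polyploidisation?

I'll follow a mutation from the plant to the tally. First its read must reach the right locus. It could land on the other homoeolog, turning a fixed A–D difference into an apparent new variant. But paired reads usually distinguish these copies, the depth filter excludes most deletions and unbalanced exchanges, and conversion sites are masked. Leftover errors would also mostly be old, selection-filtered differences rich in synonymous changes, so they would tend to lower the ratio.

Next the variant is polarised and classified. Mispolarisation should be uncommon at these distances, and largely shared between relatives. I would score ancestral-to-derived changes, since scoring against G. hirsutum could overlook deleterious alleles in the reference itself. That too would mainly hide a polyploid excess. Dividing by synonymous counts then largely cancels differences in mutation rate and callability, while mutations predating the split dilute the contrast.

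Finally, I ask why the mutation survived to be counted. A functional homoeolog could shelter it, but a founding bottleneck, smaller populations or increased selfing could also let mildly harmful alleles drift upward. Demography could plausibly produce an effect this large, and would affect both subgenomes. Bootstrapping genes cannot separate these causes.

If the intervals exclude no difference, I would conclude that purifying selection has been less effective in both subgenomes than in their diploid relatives, most plausibly since polyploidisation. That fits buffering by duplicate copies without proving it. The conclusion covers these retained, intact pairs, since lost and degraded copies were filtered out, and it does not establish a fitness cost.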